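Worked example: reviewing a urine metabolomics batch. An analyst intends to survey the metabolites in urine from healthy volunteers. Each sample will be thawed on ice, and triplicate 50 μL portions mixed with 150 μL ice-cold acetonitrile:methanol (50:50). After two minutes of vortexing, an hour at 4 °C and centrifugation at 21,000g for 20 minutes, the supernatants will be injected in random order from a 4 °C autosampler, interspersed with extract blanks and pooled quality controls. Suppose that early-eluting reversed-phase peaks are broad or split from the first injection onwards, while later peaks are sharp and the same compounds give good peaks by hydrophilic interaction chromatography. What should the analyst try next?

I'll start with what this extraction is built for. Three volumes of organic solvent suit protein-rich material such as plasma, and injecting the supernatant directly relies on the analytes being retained despite that solvent. Healthy urine has little protein and is dominated by small polar compounds. Here they arrive in 75% organic solvent on a reversed-phase column that presumably starts almost fully aqueous. Weakly retained molecules will travel with the solvent plug and smear or split, while more hydrophobic ones refocus and elute sharply. In hydrophilic interaction chromatography, the same solvent is fairly weak, so I would expect good peaks. That accounts for all the observations.

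Could I be looking at a column void or a bad fitting? A void large enough to split peaks would usually distort later ones too. Dead volume can affect early peaks preferentially, so I would keep it in reserve, but it tends to cause tailing, and the solvent mismatch is already known to be present. Progressive fouling doesn't fit a problem seen from the first injection.

I also wonder about overload from urinary salts, urea and creatinine. That could distort a few peaks near the void, but the urine is already diluted fourfold, and overload should vary with each sample's concentration. It is unlikely to be the main cause.

I would therefore change the injection solvent for the reversed-phase run. I'd dry a portion of pooled quality control extract and reconstitute it to the same volume in the starting mobile phase, roughly 95–98% water, then inject it beside the original. Cutting the injection to about 1 μL or diluting several-fold with water is a quicker alternative if sensitivity allows. I expect the early peaks to sharpen. After checking recovery of volatile and hydrophobic compounds, I'd treat all samples, blanks and quality controls alike and rerun, keeping the organic extract for hydrophilic interaction chromatography.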